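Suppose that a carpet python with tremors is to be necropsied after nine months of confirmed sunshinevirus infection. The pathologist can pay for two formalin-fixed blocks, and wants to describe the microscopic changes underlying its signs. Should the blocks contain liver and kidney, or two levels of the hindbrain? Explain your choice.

Letting clinical signs select the tissue is risky when damage is being used as a stand-in for live virus, because one can remain without the other. In persistent sunshinevirus infection, the brain bears lesions, possibly partly immune-mediated, but yields poorly in culture. Isolation therefore calls for a filtered, high-load swab and pooled liver and kidney.

This pathologist, however, is examining fixed sections, and the damage is itself the object of study. Nothing has to grow. The hindbrain is where lesions are consistently found, and injury there can account for tremors whether or not infectious virus remains. Both blocks should contain hindbrain, fixed in neutral buffered formalin, then sectioned and stained routinely.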